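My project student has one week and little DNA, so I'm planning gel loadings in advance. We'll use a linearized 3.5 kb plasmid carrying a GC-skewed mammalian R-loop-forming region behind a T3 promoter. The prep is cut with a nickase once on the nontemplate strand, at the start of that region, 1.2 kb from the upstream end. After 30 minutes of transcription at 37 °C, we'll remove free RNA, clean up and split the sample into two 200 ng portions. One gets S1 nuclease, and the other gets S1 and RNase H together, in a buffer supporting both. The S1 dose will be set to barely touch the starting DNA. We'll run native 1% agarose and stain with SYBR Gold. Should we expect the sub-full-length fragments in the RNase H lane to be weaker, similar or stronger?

It is tempting to say weaker, since RNase H removes R-loops and S1 needs single strands, so let's see what happens to the DNA. We start with a nicked duplex that runs at 3.5 kb. S1 can cut opposite a nick, but our dose barely touches this material, so that background should be small in both lanes.

During transcription, the G-rich RNA can pair with the template, and the nick helps by letting the competing nontemplate strand peel away. That displaced strand has a free end, making it a flap. Removing free RNA and cleaning up should leave the stable hybrid largely in place.

With S1 alone, the flap is digested, but the template strand is protected by RNA. The two DNA arms therefore remain joined by a hybrid bridge, and on a native gel most of these molecules should still run near full length. We can have a lot of S1 cutting with few fragments to show for it.

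With RNase H present too, that bridge loses its RNA. Wherever S1 has already removed the flap, the template has no partner left to pair with. It becomes a single-stranded gap, a much better S1 substrate than a nick, and cutting it separates the arms.

Could RNase H act first and let the flap reanneal, restoring the resistant starting DNA? For some molecules it could, and pretreatment would favor that. Here, though, both enzymes arrive together, and because of the nick a single S1 cut in the flap releases a piece for good. Folding of the G-rich flap may also delay reannealing. Molecules that do escape merely return to full length, where they would have run with S1 alone.

Finally, would we see the products? If we assume just 5% breakage, we have about 10 ng of fragments, well within reach of SYBR Gold, so the 200 ng portions can stand.

We should expect stronger fragments in the RNase H lane, near 1.2 kb and in a broader band at or below 2.3 kb. We can be fairly confident of the direction, though the size of the increase depends on R-loop yield and the relative enzyme rates.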